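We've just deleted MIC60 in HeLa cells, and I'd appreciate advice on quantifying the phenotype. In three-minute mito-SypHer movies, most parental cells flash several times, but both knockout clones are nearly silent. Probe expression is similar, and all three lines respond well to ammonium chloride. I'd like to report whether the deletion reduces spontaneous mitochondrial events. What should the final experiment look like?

Film 4 nM TMRM together with SypHer, at least once a second, and let sudden, reversible TMRM losses define your events. For each cell, report losses per minute and the percentage accompanied by a flash starting within about one frame. Your clones may still depolarize normally but lack the pH response that makes a flash. Ammonium chloride only shows that the probe works, and a separate TMRM experiment cannot match individual events. Experience elsewhere is mixed, so make sure roughly 90% or more of your parental cells' depolarizations produce flashes.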